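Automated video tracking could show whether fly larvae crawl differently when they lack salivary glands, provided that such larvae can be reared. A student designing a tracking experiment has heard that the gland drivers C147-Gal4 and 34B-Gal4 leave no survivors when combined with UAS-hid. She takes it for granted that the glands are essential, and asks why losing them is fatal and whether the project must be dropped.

Those crosses do leave no surviving larvae, as do crosses with AB1- and T155-Gal4. Yet larvae can live without detectable glands. The third-chromosome, GawB-derived hsp70-Gal4 is active in the glands without heat shock, and with UAS-hid it gives glandless animals that can pupariate.

Why the other four kill is less certain. The leading explanation is that they also express hid in vital tissues, but earlier or more thorough destruction of the glands remains possible.

Before booking the tracker, cross each candidate driver to UAS-GFP.nls alone and to UAS-hid with that reporter. Give no heat shock, and rear about 50 hatchlings per cross at 25°C on fresh, moist yeast paste, a diet that works even if others might serve too. Inspect siblings at each instar and count puparia. Judge specificity from the reporter-only larvae, because hid can erase the cells that would betray stray expression.

The student should keep her project, start with unheated hsp70-Gal4, and begin tracking once she has gland-restricted fluorescence, gland loss by the filming stage and enough survivors.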